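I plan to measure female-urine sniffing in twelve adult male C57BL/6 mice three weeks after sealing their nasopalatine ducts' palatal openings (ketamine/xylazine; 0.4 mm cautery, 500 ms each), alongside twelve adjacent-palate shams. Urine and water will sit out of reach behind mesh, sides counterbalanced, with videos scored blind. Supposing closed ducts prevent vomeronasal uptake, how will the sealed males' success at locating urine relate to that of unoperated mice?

Start with what leaves the urine. Its proteins and other involatile cues stay behind the mesh, and because vomeronasal sampling depends largely on contact, even intact males will get little of them. The volatiles cross the mesh, enter the nostrils and reach the main olfactory epithelium. That route guides a mouse to the source and does not require the nasopalatine ducts.

Could the cautery damage ordinary smell as well? It would have to obstruct nasal airflow or injure much of the olfactory epithelium. A 0.4 mm, half-second burn on the oral side of the palate is small and remote from that tissue, and three weeks should allow swelling and soreness to settle. Reduced vomeronasal input might also make urine less rewarding over repeated contact, but that would mainly affect how long males investigate, and your test offers no contact.

I would expect the sealed males to locate the urine about as successfully as unoperated mice, favouring it over water, with your shams serving as a reasonable stand-in for that comparison. Normal performance would be fully compatible with blocked vomeronasal uptake and would indicate that detection of airborne urine odour is preserved.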